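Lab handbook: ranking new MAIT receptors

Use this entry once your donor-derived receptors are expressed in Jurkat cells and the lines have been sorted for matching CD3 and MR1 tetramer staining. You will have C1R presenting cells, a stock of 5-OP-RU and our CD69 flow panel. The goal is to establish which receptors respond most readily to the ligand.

1. Combine 100,000 Jurkat cells with 50,000 ligand-treated C1R cells in triplicate. Include vehicle wells to define background.
2. **Harvest after 4 hours.** Left overnight, weaker lines keep accumulating CD69 while stronger ones level off, which can erase a real difference.
3. Rank live, CD20-negative cells by CD69 intensity and percentage positive. This gate removes C1R cells.
4. On first use, also collect at 2, 6 and 20 hours, because 4 hours is not a proven optimum. Keep a time when the leading line is clearly activated but has not peaked.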